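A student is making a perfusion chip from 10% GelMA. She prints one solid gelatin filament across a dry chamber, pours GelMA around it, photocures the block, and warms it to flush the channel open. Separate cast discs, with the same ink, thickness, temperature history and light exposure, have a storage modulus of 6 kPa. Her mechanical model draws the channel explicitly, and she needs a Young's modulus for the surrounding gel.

A rheometer reports the in-phase shear stress divided by strain, averaged over the specimen. That value depends on the crosslinked network and on any voids within it. It therefore transfers between specimens whose composition, cure and internal structure match.

The match fails when GelMA is extruded into a gelatin microparticle bath. Particles probably become mixed through the ink and leave pores on melting, and G′ can fall more than tenfold.

Here, the GelMA was poured around a single solid filament. Melting that filament leaves one channel, which the model already represents. The surrounding material is ordinary cast gel, so its G′ is approximately the disc value of 6 kPa.

For an isotropic, mainly elastic solid at small strain, E = 2G(1 + ν), where ν is Poisson's ratio. Over times too short for water to drain, ν is close to 0.5. It follows that E ≈ 3G′, or about 18 kPa. She can assign that value to the bulk gel with no further reduction for fabrication.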